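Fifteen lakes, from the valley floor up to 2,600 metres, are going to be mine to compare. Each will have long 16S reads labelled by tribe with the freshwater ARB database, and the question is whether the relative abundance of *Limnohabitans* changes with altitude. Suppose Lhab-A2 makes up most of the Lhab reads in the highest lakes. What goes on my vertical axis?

Counting all Lhab-A2 could distort my trend. In one database version it spans LimD, inside *Limnohabitans*, and GKS16, related to *Polaromonas*, so even exact matches leave the genus open. Altitude can't decide, since mountain lakes can hold both.

A workable option is realigning my reads in MAFFT with the tribe's references and named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, then checking which lineage each joins in a bootstrapped tree. I'll plot the share made up by Lhab-A1, Lhab-A3 and supported LimD reads, and list other Lhab reads as Comamonadaceae with their tribes.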